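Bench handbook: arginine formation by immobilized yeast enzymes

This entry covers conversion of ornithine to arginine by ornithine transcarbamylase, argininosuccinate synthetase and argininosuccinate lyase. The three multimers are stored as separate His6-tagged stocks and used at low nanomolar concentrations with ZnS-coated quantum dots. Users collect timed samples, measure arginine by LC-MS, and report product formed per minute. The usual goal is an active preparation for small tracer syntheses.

These time courses arise as tagged multimers link dots into clusters that pass intermediates between enzymes. Attachment is fast and firm, so the measured rate probably reflects which proteins landed together.

1. Add transcarbamylase, synthetase and lyase to buffered dots in that sequence, mixing gently and waiting 10 minutes each time. Premixing tends to cost flux, and reversing the sequence costs more.
2. Prepare another batch with one third of the dots preceding each enzyme, keeping 10 minutes between additions. Unused surface can improve flux further, presumably by recruiting more protein.
3. Include premixed and dot-free references at matching enzyme concentrations. Findings from different labs disagree, so the gain needs local confirmation.
4. Equalize the final incubation before adding substrates and cofactors, so that the comparison is fair.
5. Measure early rates in stationary triplicates and select the fastest batch. Shaking and long reactions diminish the benefit.
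6. Titrate dots at constant enzyme levels, because bigger clusters can multiply output.
7. Choose ratios by simulating with particle-bound kinetic constants, since immobilization changes some enzymes' speeds.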